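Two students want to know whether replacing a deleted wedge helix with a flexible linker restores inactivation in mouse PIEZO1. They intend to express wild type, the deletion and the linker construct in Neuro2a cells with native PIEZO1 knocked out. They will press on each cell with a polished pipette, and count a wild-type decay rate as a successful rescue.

**Why is their criterion too weak?**
Even the unrepaired deletion may pass it. Poking can miss an inactivation defect in wedge deletions, probably because the force falls away and channels close anyway.

**What should they measure?**
They should use pressure clamp on all three constructs. In cell-attached patches, they should divide peak by the current at the end of 500 ms suction steps near −55 mmHg. They should also compare a −60 mmHg test response from rest with one immediately following 500 ms at −20 mmHg. Wild type should lose about half its response, whereas a strongly impaired channel loses little.

**How can they trust the answer on their own equipment?**
Results differ among laboratories, so they should add a known slow mutant and run everything through both assays, scoring time constant and residual current at a matched time. Provided that control is detected, a defect seen only with suction favours pressure clamp, while one uncovered by rescoring calls for a new poking readout. They should claim rescue only if the deletion is impaired and the linker restores both pressure-clamp decay and availability.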